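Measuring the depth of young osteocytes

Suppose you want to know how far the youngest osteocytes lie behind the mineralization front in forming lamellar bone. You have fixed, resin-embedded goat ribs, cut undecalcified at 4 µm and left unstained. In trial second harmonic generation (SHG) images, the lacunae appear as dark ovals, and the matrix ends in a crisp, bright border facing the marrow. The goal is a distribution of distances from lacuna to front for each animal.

Every distance depends on locating the front, and the SHG edge is a poor guide. Expect deep, unmineralized osteoid to be brighter than adjacent mature bone despite having far fewer fibrils. Its collagen molecules appear ordered enough to generate SHG, while mineral may attenuate the signal from bone. Tracing the outer edge therefore adds the width of this band, roughly 8 µm but variable, to each depth. It can also make cells in osteoid seem buried in mineral.

1. Image the border and bone in one frame, exciting at 910 nm and detecting at 450–460 nm. Set the gain on the border to avoid saturation.

2. Map mineral on that very section by backscattered electron imaging or calcium and phosphorus mapping. Even consecutive sections differ too much for so narrow a band.

3. Register the images on osteocyte lacunae. Avoid aligning tissue edges, because osteoid can be invisible in high-energy backscatter images.

4. Provisionally label the bordering band with SHG but little or no mineral as deep osteoid. Rotate crossed polarizers to confirm birefringent bands continuous with the lamellae. Superficial osteoid lacks birefringence.

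5. Calculate (osteoid intensity − background)/(bone intensity − background) for neighboring regions of similar lamellar orientation, expecting a value above one. Use the calcium profile to separate out the mineralization gradient, roughly 10 µm wide.

6. Draw the front at a consistent point on that gradient and measure depths from it. Count lacunae in osteoid separately.

7. Support any statement about fibril content with transmission electron microscopy.

Evidence for this brightness ordering is limited, so confirm it in your own animals. Some forming surfaces have no deep layer, and the ordering should not be assumed for decalcified tissue, thick specimens, woven bone or superficial osteoid.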